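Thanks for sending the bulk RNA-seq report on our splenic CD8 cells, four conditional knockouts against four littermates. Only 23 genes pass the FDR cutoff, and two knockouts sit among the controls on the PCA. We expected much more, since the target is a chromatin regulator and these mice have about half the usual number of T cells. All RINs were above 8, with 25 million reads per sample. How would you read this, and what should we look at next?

My first suspicion is that the two knockouts among the controls contain many cells that escaped deletion. When losing a gene halves T cell numbers, rare escapers have an advantage and can fill the periphery. They become CD44-high as they expand, and their RNA dilutes the mutant signal. Your RNA quality and depth are fine.

Check read coverage over the floxed exon in each sample, since whole-gene counts can look normal despite deletion. Intermediate coverage suggests escape, while control levels also warrant regenotyping and checking for sample swaps. Confirm by genomic qPCR or protein staining on separately sorted naive and CD44-high cells, ideally both CD8 and CD4. The CD44-high subset can be largely undeleted even in young mice, and even when its frequency looks normal.

If all four deleted well, colour the PCA by sex, litter and preparation day, and add any clear driver to the model. Then consider cell composition, because lymphopenia favours memory-like CD8 cells to varying degrees. Compare Sell, Ccr7, Cd44 and Eomes alongside any flow data, and check for B cell and myeloid contamination.

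I wouldn't read 23 genes as evidence of a small effect yet, or drop the two samples on PCA position alone. Ranked gene set enrichment may reveal coordinated shifts in the existing data.

For a repeat, sort naive (CD44-low, CD62L-high) CD8 cells from five or six young mice per genotype, verifying deletion before sequencing. If escapers dominate, use mature CD8 single-positive thymocytes or inducible deletion. If well-deleted cells still look normal, add a 24-hour anti-CD3/CD28 stimulation, since some chromatin defects only emerge on activation.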